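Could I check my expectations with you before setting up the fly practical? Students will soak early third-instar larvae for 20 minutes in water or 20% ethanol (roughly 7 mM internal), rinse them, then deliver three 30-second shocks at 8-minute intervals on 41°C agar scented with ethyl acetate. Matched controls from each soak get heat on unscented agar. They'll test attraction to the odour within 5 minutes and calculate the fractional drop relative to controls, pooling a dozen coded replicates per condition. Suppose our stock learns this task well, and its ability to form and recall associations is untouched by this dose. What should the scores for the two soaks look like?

Let's start with what this assay was built around: sober larvae that feel the heat, smell the odour and crawl well enough to show a preference. We have stipulated intact memory, so we need to ask whether soaked larvae keep those other properties.

First, ethanol might dull the heat. That would weaken the punishment and mimic a learning defect, and our controls wouldn't correct it because they have no association to weaken. But the larvae contain about 7 mM, roughly 0.03% by weight, whereas anaesthesia generally takes tens to hundreds of millimolar. The 20% bath sounds severe, but it is the internal dose that reaches the neurons. Also, 41°C is strongly aversive, far above the temperatures larvae begin to avoid. We would need substantial numbing to blunt that lesson, which is unlikely at this dose.

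Second, ethanol might change crawling or attraction to ethyl acetate. The rinse and more than 16 minutes of training should leave little on the surface, and each soak has its own heated control. If ethanol lowered attraction by a tenth in both trained and control larvae, that factor would cancel in our fractional drop. We would only be in trouble if control attraction fell close to chance, which such a mild dose should not cause.

So we should expect clear positive learning scores of about the same size for both soaks. Trained larvae will approach the odour less than their controls, and control minus trained, divided by control, should agree between water and ethanol within sampling scatter.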